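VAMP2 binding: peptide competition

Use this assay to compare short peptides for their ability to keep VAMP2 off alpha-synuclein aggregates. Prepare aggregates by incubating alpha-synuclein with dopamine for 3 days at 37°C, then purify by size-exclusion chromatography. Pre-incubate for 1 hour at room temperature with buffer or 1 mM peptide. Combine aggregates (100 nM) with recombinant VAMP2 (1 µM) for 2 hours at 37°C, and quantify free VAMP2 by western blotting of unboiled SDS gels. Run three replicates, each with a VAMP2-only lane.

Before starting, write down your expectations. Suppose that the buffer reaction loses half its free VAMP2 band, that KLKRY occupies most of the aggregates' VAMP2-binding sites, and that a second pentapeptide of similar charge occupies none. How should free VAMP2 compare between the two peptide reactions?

Free VAMP2 should be clearly higher with KLKRY. Relative to the VAMP2-only lane, expect roughly 80 to 95% with KLKRY and about 50% with the second pentapeptide, the same as with buffer.

The aggregates normally capture half the VAMP2, and occupying most of their sites prevents most of that loss. For example, blocking 80% of binding leaves 10% captured and 90% free. KLKRY remains in large excess over VAMP2, which helps it hold those sites during the incubation. The second peptide occupies none, so capture proceeds as usual.

Could so much peptide instead free VAMP2 by breaking up the aggregates? It would have to dismantle dopamine-induced oligomers, which are partly covalently crosslinked and withstand even SDS. A pentapeptide at 1 mM, only about 0.7 mg/mL, is far too mild to be expected to do that in a few hours, and any general charge effect would be shared by the second peptide. Read the stronger free band with KLKRY as blocked binding.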